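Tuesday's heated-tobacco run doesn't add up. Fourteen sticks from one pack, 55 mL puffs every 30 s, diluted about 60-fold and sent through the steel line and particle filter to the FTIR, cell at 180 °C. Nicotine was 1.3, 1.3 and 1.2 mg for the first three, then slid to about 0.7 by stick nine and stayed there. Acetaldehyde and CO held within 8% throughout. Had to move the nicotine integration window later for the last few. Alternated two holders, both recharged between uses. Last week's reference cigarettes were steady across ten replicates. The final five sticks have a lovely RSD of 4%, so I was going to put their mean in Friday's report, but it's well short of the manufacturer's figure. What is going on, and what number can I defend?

You are most likely losing nicotine to condensate building up on the particle filter or at a cool spot in the line. Heated-tobacco aerosol is rich in glycerol, which collects there, absorbs nicotine and releases it slowly. That explains both the lower yield and the later peak, while CO and acetaldehyde pass straight through. Their steadiness also argues against a leak, dilution drift or the holders. Cigarette smoke leaves a different deposit, so last week's run doesn't clear the system.

Don't report the final five. Their 4% RSD probably just shows that the loss had become steady. The first three saw the cleanest path and average about 1.3 mg, which is your best estimate, provided their nicotine peaks coincide with acetaldehyde. It is provisional until checked against pad collection, since even a clean filter can remove nicotine in droplets.

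To locate the loss, first look at Tuesday's traces for nicotine tailing between sticks, and run air puffs through the untouched system, since any nicotine indicates carryover. Then change only the filter and run a stick. If yield and timing recover, it was the filter. If not, rinse the cooled line and fittings with isopropanol, dry them and repeat. Keep the old filter and rinses for nicotine assay.

Before Friday, try for several runs of about three sticks, each starting with a clean line and fresh filter, with blanks between sticks and a fixed integration window that includes the tail. Keep sticks from the first until nicotine lags or falls, and report that cutoff with the mean and spread across runs. More dilution will slow filter loading, but keep nicotine well above its quantification limit. Heating the whole path, including the diluter, dilution gas and filter housing, to about 180 °C where their ratings allow may help, but verify that over ten or more sticks. A hot cell can't recover what was lost upstream, and bare unions are easy to miss. If short runs still drift, collect directly on Cambridge pads and measure by GC or HPLC.

Without a rerun, I'd write: "Nicotine was approximately 1.3 mg/stick (first three of fourteen, range 1.2 to 1.3; provisional). Later results fell to about 0.7 mg with delayed peaks, consistent with sampling losses, and were excluded." Check the manufacturer's puffing regime and puff count before comparing figures.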